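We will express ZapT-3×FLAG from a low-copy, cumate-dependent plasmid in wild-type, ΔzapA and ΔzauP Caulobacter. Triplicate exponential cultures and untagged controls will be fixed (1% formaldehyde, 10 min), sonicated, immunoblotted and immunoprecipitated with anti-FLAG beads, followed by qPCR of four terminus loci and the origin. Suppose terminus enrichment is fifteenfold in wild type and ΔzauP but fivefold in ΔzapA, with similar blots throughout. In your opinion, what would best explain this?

I'll start where ZapT is made. A cumate-driven plasmid could give non-native amounts, and excess protein might spread onto weaker sites and flatten the enrichment. But all three strains carry the same construct and give similar blots. To explain a threefold drop, expression would have to differ substantially in ΔzapA alone, which the blots argue against. The plasmid may affect the absolute enrichment, but hardly this comparison.

Next, ZapT can sit on terminus DNA, sit elsewhere or remain free, and the blot counts all of these together. Formaldehyde captures some of the bound pool, and the rest loses its DNA during washing. Similar protein levels are therefore quite compatible with different occupancy. Fixation also joins neighbouring proteins, so ZapT clustered by ZapA could bring down more terminus DNA per molecule. That could contribute, although it would still reflect ZapA organising ZapT at the terminus.

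After sonication, large cross-linked complexes could be lost with the debris, or could hide the FLAG tag from the beads. Yet I would expect those losses to be greater with ZapA tethering ZapT to the division machinery, which is the wrong direction. ΔzauP also retains full enrichment, so merely perturbing the Z-ring accessory proteins is not enough. At the qPCR step, normalising each locus to its input removes differences in terminus copy number, and untagged controls account for bead background.

I think the best explanation is that ZapA promotes or stabilises ZapT's association with the terminus region, and does so without needing ZauP. The remaining fivefold enrichment indicates that ZapT can still recognise the region without ZapA. Most likely ZapA contacts ZapT and concentrates or clusters it there, although ChIP alone cannot separate tighter DNA binding from clustering, or prove direct contact. Restoring zapA should bring the enrichment back to about fifteenfold.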